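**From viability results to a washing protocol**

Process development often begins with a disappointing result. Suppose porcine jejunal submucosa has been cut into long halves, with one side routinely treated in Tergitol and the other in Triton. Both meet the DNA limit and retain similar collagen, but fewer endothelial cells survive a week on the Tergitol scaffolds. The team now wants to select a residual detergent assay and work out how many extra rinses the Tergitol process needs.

Extra rinses make sense only if the process caused the deficit, and these data cannot show that. The submucosa contains a smooth region beside a wrinkled one, and long halves may differ in which they contain. Wrinkled tissue can fall tens of percentage points behind in endothelial viability despite comparable DNA, collagen and histology. If Tergitol received that side, it could be the better detergent and still appear worse.

Establish the ranking before developing an assay. Examine retained tissue and photographs to see what each detergent received. Next, divide fresh sheets at the texture boundary and randomize pieces from each region to both detergents, leaving the washes unchanged. Culture for at least seven days, since early rankings can reverse. For every pig, compute Tergitol minus Triton within smooth tissue and within wrinkled tissue, then give each mean a confidence interval across pigs.

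Investigate residues if Tergitol still trails within a region. If the deficit follows wrinkled tissue under both detergents, reconsider tissue selection instead. Why that region supports endothelium poorly remains unknown.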